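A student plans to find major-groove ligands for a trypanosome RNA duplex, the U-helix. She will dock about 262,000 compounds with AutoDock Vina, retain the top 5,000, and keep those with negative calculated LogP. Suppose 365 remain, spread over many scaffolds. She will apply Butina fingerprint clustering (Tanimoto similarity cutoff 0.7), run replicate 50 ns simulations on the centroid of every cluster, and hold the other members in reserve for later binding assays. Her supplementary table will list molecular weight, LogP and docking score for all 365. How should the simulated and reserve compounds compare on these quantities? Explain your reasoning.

I'll start with how the compounds get divided. Going from 262,000 to 5,000 keeps about 2% of the library, and the LogP filter keeps about 7% of those. Both groups have therefore already passed the same two tight selections. Their Vina scores probably crowd near the cutoff, mostly within roughly 1 kcal/mol, and their LogP values probably pile up just below zero. Butina then picks centroids by counting structural neighbours, without consulting any of the three tabulated quantities.

Could fingerprints still sort the compounds by property and leave her simulating a narrow slice? Structure does determine size and polarity, and larger molecules can reach high Tanimoto similarity more easily, since one changed substituent alters a smaller fraction of their bits. But she takes a centroid from every cluster, so no structural family is dropped. Each reserve compound is also at least 0.7 similar to a simulated one. I'd roughly expect such analogues to differ by tens of daltons, half a LogP unit and a few tenths of a kcal/mol, in either direction, against a whole set spanning a few hundred daltons and several LogP units.

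I also wonder about unequal weighting, because singletons are all simulated while large families fill the reserve. If one unusually heavy or polar family supplied most of the reserve, its average would shift. With many scaffolds that seems unlikely to be a large effect. The cutoff is fairly strict, though, so she could have roughly 200 or more clusters. At three replicates each, that means 30 microseconds or more, so she should count clusters before booking computer time.

I expect the simulated and reserve compounds to have broadly overlapping distributions and similar medians for molecular weight, LogP and docking score. The simulated set may span a slightly wider range because it includes the singletons, but centroids should not be systematically better scorers or markedly different in size or polarity.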